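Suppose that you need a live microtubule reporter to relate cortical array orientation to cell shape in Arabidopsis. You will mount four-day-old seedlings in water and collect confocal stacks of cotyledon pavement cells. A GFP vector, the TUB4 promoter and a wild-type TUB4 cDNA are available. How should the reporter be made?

Any design using these parts relies on cells accepting a tagged subunit into a polymer. Acceptance can vary with tissue, and where it is poor, fluorescence fills the cytosol without outlining filaments. Wild-type GFP-TUB4 fails in this way in roots. There, the T166A substitution restores labelling, probably by letting the protein escape phosphorylation.

The deciding fact is therefore which organ goes under the objective. Cotyledons are aerial tissue, where the wild-type fusion labels microtubules, so the substitution is unnecessary.

Build the conventional reporter. Fuse GFP to the N-terminus of the full-length, wild-type TUB4 cDNA, and drive it with about 1.5 kb of the native promoter. No special linker or intron is needed. Select transformants as usual and image their pavement cells.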